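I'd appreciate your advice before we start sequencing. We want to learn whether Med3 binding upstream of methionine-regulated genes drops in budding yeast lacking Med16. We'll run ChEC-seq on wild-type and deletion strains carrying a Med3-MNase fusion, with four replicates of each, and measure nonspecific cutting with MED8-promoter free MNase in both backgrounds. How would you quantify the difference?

Most people would start by dividing each fusion by its own genotype's control. However, your control's signal goes up in budding yeast without Med16, which can exaggerate a loss or create one.

Compare the controls over your scored windows in counts per million, and check Med3-MNase abundance by western. Stable results on both let you divide as usual. If abundance differs, try removing Med16 by rapid depletion, then repeat both checks.

If the sole difference is a control shift exceeding replicate variation, supplement division with log2(U/T), which is practical but hasn't been shown to be more accurate. Average agreeing replicates, and sum the 500 bp upstream of each transcription start for U and the 500 bp centered on each transcription end for T. Score fusion and control separately, and compare genotypes across your methionine set by Wilcoxon rank-sum test.

You need gene ends free of Med3 and of selective accessibility changes, plus low, similar control scores that the wild-type fusion clearly exceeds. Publish changes found both ways, and resolve anything else by chromatin immunoprecipitation.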